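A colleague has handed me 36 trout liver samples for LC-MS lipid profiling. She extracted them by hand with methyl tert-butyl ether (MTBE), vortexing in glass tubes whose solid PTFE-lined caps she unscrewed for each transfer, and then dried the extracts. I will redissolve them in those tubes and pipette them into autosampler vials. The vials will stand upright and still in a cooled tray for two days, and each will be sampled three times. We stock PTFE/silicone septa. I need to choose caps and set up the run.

I will use the PTFE/silicone septa we already have, with the autosampler's normal needle. They reseal, which is useful when a vial has to wait between injections.

I did pause over the combination of MTBE and several punctures. Silicone becomes a serious contaminant when a needle fractures the PTFE facing and the vial is then vortexed, so that solvent washes the exposed backing. That happens in automated extractions performed through the cap, and it calls for plain PTFE discs and a conical side-port needle. Here, though, all the mixing takes place in tubes whose caps are never pierced. By the time a needle goes through a septum, the liquid is sitting quietly well below it. Plain discs would only cost me the seal and invite evaporation over two days.

I can therefore follow our routine.

1. I will confirm which labeled standards my colleague added and locate her extraction blank.
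2. I will redissolve every extract and the blank in the same volume of our usual injection solvent, mixing in the original tubes.
3. I will spin down any particles and combine a small portion of each sample into a quality control pool.
4. I will transfer the solutions to labeled vials, leave headspace, fit the septa, and load the cooled tray.
5. I will condition the column with the pool, then inject the samples in random order, with the pool and solvent blanks at regular intervals.
6. I will review the blanks for background and carryover, and check the standards and pool for drift in retention time and response.
7. I will normalize each lipid to its internal standard and assess agreement among the three injections.

Nothing in this sequence splashes solvent onto a punctured septum, so the ordinary blank review is enough. I can start the run with what is on the shelf.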